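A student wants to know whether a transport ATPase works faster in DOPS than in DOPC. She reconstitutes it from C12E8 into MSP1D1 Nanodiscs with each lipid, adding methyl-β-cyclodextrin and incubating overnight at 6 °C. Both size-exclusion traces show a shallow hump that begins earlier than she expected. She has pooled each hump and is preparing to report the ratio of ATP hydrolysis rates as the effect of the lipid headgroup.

**Question 1. Why might her ratio mislead, given that both lipids are fluid at 6 °C?**

Fluid lipid does not guarantee good discs. With cyclodextrin, cold assembly yields fewer, less uniform particles, probably because detergent is withdrawn faster than lipids can rearrange. An overnight wait cannot be relied on to correct this. Her ratio could therefore reflect particle quality as well as headgroup.

**Question 2. How should she prepare the samples?**

She should prewarm each fresh mixture for 5 minutes at 30 °C, mix in cyclodextrin equimolar to total detergent all at once, and incubate for 10–15 minutes. Cooling comes afterwards, for a 20-minute spin at 100,000 × g and detergent-free size exclusion. Since the size of the benefit for loaded discs is unknown, she should confirm that her 280 nm peaks sharpen.

**Question 3. How can she distinguish a lipid effect from heat damage?**

She should resolubilise a portion of each preparation with detergent and substrate and measure turnover per enzyme. If both match the starting material, a difference between intact, uniform discs can reasonably be attributed to their lipid environment.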